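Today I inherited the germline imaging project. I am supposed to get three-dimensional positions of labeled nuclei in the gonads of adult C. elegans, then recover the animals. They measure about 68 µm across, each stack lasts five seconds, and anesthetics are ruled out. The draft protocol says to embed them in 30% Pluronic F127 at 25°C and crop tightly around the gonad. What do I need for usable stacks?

A quick stack in plain gel would put nuclei in the wrong places, because an adult crawls roughly 120 µm while I collect it. A light squeeze with 40 µm spacers would still leave around 25 µm, which is several nuclear diameters. To reach 1–2 µm, I need enough friction against the glass, and that means flattening the animals to half their width or slightly less.

Compression is 1 − (bead diameter / worm diameter), so 30 µm beads give me 1 − 30/68 ≈ 0.56, inside the 0.5–0.6 target. I will mix them into F127 at 4°C, apply it around worms in 10 µL of buffer and onto the coverslip, and press down to a single bead layer within two minutes. Then it can set at room temperature.

This has not worked equally well everywhere, so I will track landmarks every five seconds in several worms before cropping. Nuclei may still need registration. Ten minutes should be well tolerated, but after dissolving the gel in buffer I will compare thrashing with unmounted controls.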